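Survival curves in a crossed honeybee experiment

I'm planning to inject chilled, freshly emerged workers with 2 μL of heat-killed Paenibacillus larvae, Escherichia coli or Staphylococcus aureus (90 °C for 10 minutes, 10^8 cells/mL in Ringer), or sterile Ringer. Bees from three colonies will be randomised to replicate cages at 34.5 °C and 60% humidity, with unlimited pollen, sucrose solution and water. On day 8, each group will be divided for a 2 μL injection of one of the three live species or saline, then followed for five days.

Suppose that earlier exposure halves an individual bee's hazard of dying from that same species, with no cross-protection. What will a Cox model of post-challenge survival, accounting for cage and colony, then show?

Our readout is death from any cause, so let's draw the four-by-four grid and ask what fills it. Without specific priming, we could see differences between challenge species and general effects of pretreatment, but the three matched combinations would have no special advantage.

Could priming kill frail bees and leave some groups hardier? Each bee gets about 200,000 dead cells, and the Ringer group shares the chilling and wound. To mimic a halved hazard, we would need substantial, unequal losses, which seem unlikely in well-fed bees. General hardiness should also help against all three challenges. Counting deaths before day 8 lets us check this.

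Could other deaths hide protection? If handling caused a fifth of the control hazard, halving the remainder would give us 0.6 instead of 0.5. We would lose the effect only if a challenge killed few bees beyond saline. That is most conceivable for P. larvae, naturally a larval pathogen, but injection bypasses the adult gut barrier, and our saline arms measure the background directly.

So we expect a priming-by-challenge interaction, with a hazard ratio near 0.5 for each matched group against Ringer-primed bees given the same live species. Mismatched groups should sit near 1, and background deaths may pull the matched estimates modestly upward. We need to fit that interaction or a matched-exposure term, because a priming main effect alone would average protected and unprotected bees. With that specification, and cage and colony accounted for, the model should recover the species-specific protection.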